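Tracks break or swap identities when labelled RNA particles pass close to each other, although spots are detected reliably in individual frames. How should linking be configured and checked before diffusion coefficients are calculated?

Use a global assignment linker, such as TrackMate's LAP tracker or u-track, with a tight search radius, and cut tracks at ambiguous encounters. Shorter tracks cost precision, whereas false links bias diffusion coefficients.

Set the radius to about three times the root mean square step of isolated particles in your fastest population. For 0.1 µm²/s at 50 ms per frame, that is about 0.4 µm, plus a little for localisation error. Allow gaps of one or two frames and disable merging and splitting. Motion prediction helps only with directed transport.

Check detection at the encounters themselves, because two spots within the diffraction limit often become one. Discard those frames and start new tracks afterwards. If neighbours routinely fall within the search radius, image faster or label more sparsely.

To validate, inspect a few dozen encounters and run simulated movies with matching density, noise and known diffusion through the same pipeline. Vary the radius by about 25% and confirm that the estimate holds steady. A sharply truncated step distribution means the radius is too small, while excess long steps near neighbours suggest swaps.

Finally, fit the first few lags of the mean squared displacement, allowing for localisation error and motion blur. If tracks are mostly under ten frames, fit pooled jump distances with Spot-On instead, since discarding short tracks favours slow particles.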